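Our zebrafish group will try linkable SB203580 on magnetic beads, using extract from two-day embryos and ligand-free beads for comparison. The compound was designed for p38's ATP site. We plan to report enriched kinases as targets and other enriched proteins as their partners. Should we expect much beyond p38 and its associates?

Possibly, because your scheme lets a compound's intended use define what it can bind. Unrelated proteins can have pockets that accept the same molecule, and these targets get misfiled as companions of the intended ones. In your extract the likely victims are the Brd proteins, which would make the compound look more selective than it is.

Linkable SB203580, VI16743 and other dissimilar kinase ligands enrich BRD2, BRD3 and BRD4 together, probably through their bromodomains. I would suspect the same of the fish counterparts, though that needs checking.

If they appear together above background, list them as putative direct binders, even if Cdk9 turns up and you see no acetyl-lysine mimic in the compound. Run one dose series with a BET bromodomain inhibitor and another with MgATP. Direct binders should be displaced in the first and stay behind in the second as the kinases come off.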